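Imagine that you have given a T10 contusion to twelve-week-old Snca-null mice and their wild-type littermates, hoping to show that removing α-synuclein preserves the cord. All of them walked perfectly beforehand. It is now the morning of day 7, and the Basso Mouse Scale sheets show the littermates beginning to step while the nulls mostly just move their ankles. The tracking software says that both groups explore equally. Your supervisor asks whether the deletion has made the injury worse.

You cannot answer yet, because stepping requires both surviving wiring and enough drive to use it. Nulls can end up some two points lower even when more axons survive. The likely explanation is a dopamine weakness that they compensated for until injury. Exploration will not reveal it, since a mouse can pull itself around with its forelimbs.

You might instinctively keep dopaminergic drugs away from such an experiment. Here, you should give one deliberately. Today and on day 14, score both genotypes, inject 1 mg/kg of the D1/D5 agonist SKF-81297 intraperitoneally, wait 15 minutes, and let the same blinded raters rescore. Subtract each animal's first score from its second and compare genotypes. Keep the drugged scores off your recovery curve.

If only the nulls briefly improve, and ten minutes of tracking shows no general stimulation, their circuits probably survive but lack drive. The evidence is slim, so include randomized vehicle groups and consider equally impaired controls, who have similar room to improve. Then answer your supervisor's question about damage by counting axons and neurons.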